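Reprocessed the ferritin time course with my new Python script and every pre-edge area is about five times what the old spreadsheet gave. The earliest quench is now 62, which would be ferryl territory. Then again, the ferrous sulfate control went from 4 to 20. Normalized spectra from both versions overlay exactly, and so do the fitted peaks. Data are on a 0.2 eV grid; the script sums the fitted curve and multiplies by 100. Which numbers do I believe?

Believe the old spreadsheet. Your script adds up the heights of the fitted curve without multiplying by the energy step. On a 0.2 eV grid there are five points per eV, so the sum is five times the integral. That explains why the spectra and fitted peaks overlay while every area, including the control, grows by the same factor.

Your earliest quench is therefore 62 × 0.2 = 12.4, and ferrous sulfate returns to 4, as expected for nearly octahedral ferrous iron. An area of 12.4 gives you no reason to invoke ferryl. It is compatible with the peroxo or oxo-bridged ferric species expected early in ferritin turnover, although area alone won't distinguish them.

Replace the sum with 100 * np.trapezoid(peak, x=energy), or np.trapz in older NumPy, using the background-subtracted peak and energy in eV. Pass the energy array explicitly, because the default spacing is 1 and would reproduce the error. This also handles uneven grids. Integrate widely enough to include the tails, and if a few percent difference remains, check whether the spreadsheet used analytic areas or different limits.

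There's no need to refit, and the shape of your time course is unchanged. Regenerate the areas and their error bars, and keep ferrous sulfate as an automatic test that should always return about 4.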